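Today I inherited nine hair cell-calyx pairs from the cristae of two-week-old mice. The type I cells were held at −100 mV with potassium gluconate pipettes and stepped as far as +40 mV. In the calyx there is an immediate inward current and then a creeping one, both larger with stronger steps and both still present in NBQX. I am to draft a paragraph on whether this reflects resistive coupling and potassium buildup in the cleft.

Currents like these can arise in two ways. An intact hair cell may release K+ through its channels, or the seal may have gone, letting positive-going commands push pipette K+ straight onto the calyx. Either can give two components, and neither needs glutamate, so NBQX settles nothing here.

My best evidence will be the hair cell channel recorded alongside each response, with leak subtraction turned off. I'll divide holding voltage by holding current, wanting more than roughly 100 MΩ. A current of −10 nA would mean 10 MΩ, practically a bare pipette. Then I need capacity transients on ±10 mV steps, and nonlinear activation with tails on larger ones. If the transients are missing and the offset-corrected current-voltage plot runs straight through the origin, that block is out.

Next I'll turn to the calyx. Equal and opposite jumps at the step's edges would support the artifact, as would a slow time constant within about 10% of the one obtained by stepping the calyx +10 mv itself. My paragraph will cover only blocks with a demonstrably intact hair cell.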